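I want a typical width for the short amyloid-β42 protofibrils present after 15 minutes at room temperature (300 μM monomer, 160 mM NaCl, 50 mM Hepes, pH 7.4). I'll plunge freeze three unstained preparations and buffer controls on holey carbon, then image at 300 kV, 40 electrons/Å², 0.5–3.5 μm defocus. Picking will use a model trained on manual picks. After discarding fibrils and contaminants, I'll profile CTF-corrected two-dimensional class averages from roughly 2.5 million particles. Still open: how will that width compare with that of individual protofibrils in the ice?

My first concern is that picking and aligning small, curved particles could manufacture a width. A trained picker can favour conspicuous objects, and averaging different curves smears them. But bending mainly blurs the ends, leaving the aligned centre sharp, and this many particles can be sorted by curvature. To inflate a width of a few nanometres substantially, central misalignment would have to approach a nanometre, which seems unlikely in well-defined classes. Buffer controls and visible particles in the micrographs guard against averaging noise.

I also wonder what the preparation does. Salt promotes assembly and Hepes sets the peptide's charge, but both define the sample. Carbon and blotting paper can remove peptide, while the air–water interface can concentrate, orient or alter it. Those effects are shared by the individuals and their averages, so they matter mainly for extrapolating to solution. Freezing preserves shape, there is no stain to add thickness, and this dose damages fine detail far more than outline. CTF correction handles most defocus broadening.

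I therefore expect the averaged width to match typical individual protofibrils in the ice, to within roughly a few ångströms. I would measure full width at half maximum across the centres of sharp classes, weighted by particle count, remembering that averages understate individual variation.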